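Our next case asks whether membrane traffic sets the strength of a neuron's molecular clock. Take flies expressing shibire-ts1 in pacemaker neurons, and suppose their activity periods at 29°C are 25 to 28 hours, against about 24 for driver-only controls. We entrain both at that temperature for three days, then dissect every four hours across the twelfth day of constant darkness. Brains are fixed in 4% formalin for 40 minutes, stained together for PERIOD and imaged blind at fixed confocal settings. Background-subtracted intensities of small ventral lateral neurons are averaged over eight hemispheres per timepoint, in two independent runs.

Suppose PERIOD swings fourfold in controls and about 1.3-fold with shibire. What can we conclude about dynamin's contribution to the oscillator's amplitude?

We first need to ask whether flies dissected together are at the same circadian phase, because each brain supplies only one timepoint. By the middle of day twelve, about 276 hours have passed in darkness. A fly with a 25-hour period has completed roughly 11 cycles, and one with a 28-hour period roughly 9.9. Our shibire flies are therefore scattered around the whole cycle, while controls near 24 hours remain comparatively aligned.

Averaging eight hemispheres then mixes peaks with troughs. We could easily obtain a 1.3-fold swing even if every fly's PERIOD still cycled fourfold, and neither blind imaging nor a second run would prevent it. A mixture of bright and dim brains at each timepoint would point to this explanation.

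To measure amplitude, we should sample on the first or second day of darkness, before much drift accumulates, or record each fly's activity and align its brain by individual phase. As it stands, we have a flattened population average, and we cannot conclude that dynamin affects the amplitude of the oscillator itself.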